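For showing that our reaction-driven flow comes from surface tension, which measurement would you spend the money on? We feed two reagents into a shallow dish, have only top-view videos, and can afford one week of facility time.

I'd spend it on side-view particle image velocimetry (PIV), to get velocity against depth while the reaction runs. Your main rival explanation is buoyancy, which can look identical from above. A surface tension gradient produces shear right at the free surface, whereas buoyancy under a clean surface leaves almost none. Viscosity multiplied by that near-surface velocity gradient gives you the surface tension gradient itself.

1. Before the booking, reproduce the flow in a flat-walled glass cell at your usual depth. Check that your tracers don't change it, and wash them first because stock suspensions often contain surfactant. If the reaction makes a surfactant, also omit each precursor in turn, keeping the feeds otherwise unchanged, since concentrated feeds can drive vortices by themselves. Whatever survives both omissions doesn't need that surfactant. Compare speeds, and score any droplet clustering separately, as it may need the surfactant even when circulation doesn't.
2. Spend two days on profiles, using roughly 5 to 10 µm fluorescent tracers and a thin vertical light sheet. Aim for at least ten velocity points through the depth, concentrating on the top, and filter out laser reflections. Look for shear that pulls the surface along, with a return flow beneath.
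3. Use one day for controls. Fill the cell to a glass lid with no air gap, which removes surface tension driving but leaves buoyancy. Also feed unreactive, density-matched solutions at the same rates to measure the pumps' contribution. Then match the real feeds and bath in density, using an additive with little surface activity, which should weaken buoyant flow.
4. Use another day to try half and double the depth. Buoyant flow strengthens much more steeply with depth, so this also helps if both mechanisms contribute.
5. Keep the last day for repeats, aiming for three independent runs of the key conditions.

If you can borrow a tensiometer for an afternoon, measure both reagents and the mixture over time, along with their densities. Surface tension pulls the surface towards the higher tension, and even a difference below 1 mN/m can drive it. Tensiometry and a matching flow direction show only that this driving is possible.

If the layer is under about 1 mm, choose confocal or defocusing particle tracking instead, because a side view becomes awkward. If the reaction releases much heat, add thermal imaging to help separate temperature from composition as the source of the gradient.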